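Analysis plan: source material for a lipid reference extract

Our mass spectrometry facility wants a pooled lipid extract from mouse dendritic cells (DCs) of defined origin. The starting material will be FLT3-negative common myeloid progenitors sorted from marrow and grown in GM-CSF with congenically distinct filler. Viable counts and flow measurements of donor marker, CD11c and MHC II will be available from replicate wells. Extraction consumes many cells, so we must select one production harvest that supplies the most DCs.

Peak DC output in GM-CSF depends on the founding population. Monocyte-dendritic cell progenitors peak by about day 7, whereas granulocyte-monocyte progenitors peak after the second week, giving mainly CD32b-positive DCs. FLT3-negative common myeloid progenitors are similarly slow. A conventional one-week harvest, even stretched by a couple of days, would miss most of our potential material.

The pilot will therefore last 21 days. Wells will receive 1,000 progenitors and 50,000 filler cells, with half-volume changes of GM-CSF medium twice weekly. Separate wells will be harvested by gentle pipetting on days 7, 14, 17 and 21.

The primary outcome will be donor DCs per well, calculated as viable count × donor share × CD11c+ MHC II-high share of donor cells. Percentage alone will not guide selection, since it can rise as cells are lost. Low first-week output will not count as failure.

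Production will use the day with the highest mean, provisionally within days 16–21. That expectation rests on one laboratory's experience, so our pilot takes precedence. We will extract only sorted live donor DCs and record their culture age and CD32b staining.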